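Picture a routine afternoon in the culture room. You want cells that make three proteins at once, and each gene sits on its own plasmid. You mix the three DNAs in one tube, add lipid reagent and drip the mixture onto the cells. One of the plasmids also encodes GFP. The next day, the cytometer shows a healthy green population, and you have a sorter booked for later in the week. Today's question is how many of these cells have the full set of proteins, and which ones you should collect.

Give every plasmid its own distinguishable reporter, and collect only cells that show all of them. That matters more than anything else I will say today.

You may object that the DNAs were premixed, and that lipofection delivers thousands of copies per cell. But a cell can hold all that DNA and express none of it. Among cells expressing anything, expect perhaps half to detectably express all of three plasmids, and a third all of four. Green therefore cannot tell you that a cell is complete. Extra DNA tends to add toxicity without repairing the shortfall. Nor can you calculate your way out, because a Poisson model of copy number predicts too much overlap, and multiplying individual efficiencies predicts too little.

So here is the procedure. First, choose bright reporters, avoiding any channel where your product fluoresces. Each may be about half as bright as when lipofected alone. If you run short of channels, combine genes onto fewer plasmids.

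Second, transfect each plasmid by itself, and use those samples for compensation or spectral unmixing.

Third, set each reporter's threshold on cells given every plasmid except that one. These are your fluorescence-minus-one controls.

Fourth, gate live singlets and take the cells above every threshold. Report the any-positive and all-positive fractions separately.

Fifth, before the big sort, pilot both fixed total DNA and a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and toxicity, then divide the number of cells you need by the all-positive fraction to size the experiment.

Finally, rerun some sorted cells for purity, and compare output from complete, partial and negative populations. Whole-cell plasmid qPCR is no substitute, since it detects DNA whether or not it is expressed.

My round numbers rest on narrow evidence, from one cell line and one lipid reagent. Efficient transfection may do better, and dim reporters can hide complete cells, so let your pilot decide.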